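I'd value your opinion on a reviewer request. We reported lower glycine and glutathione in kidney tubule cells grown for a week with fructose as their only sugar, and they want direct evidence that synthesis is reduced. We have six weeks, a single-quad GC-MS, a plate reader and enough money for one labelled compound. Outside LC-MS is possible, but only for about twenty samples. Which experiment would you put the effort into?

I'd trace with 13C3-serine, which reports on both glycine and glutathione synthesis. Labelled fructose would leave your glucose controls without a matching tracer.

1. Grow cells for the usual week, then substitute labelled serine at the normal concentration, keeping each sugar unchanged and using dialysed serum.
2. Pilot 0.5, 2, 4 and 8 hours by GC-MS (TBDMS derivatives), measuring glycine M+2 relative to serine M+3, including exported glycine.
3. Send eighteen samples for glutathione M+2 by LC-MS, covering both sugars, two early times and four replicates, plus two unlabelled controls. Extract with N-ethylmaleimide to prevent oxidation.
4. Measure total glutathione by plate assay and calculate newly made glutathione per milligram of protein, correcting for glycine enrichment.

Serine and glycine exchange reversibly, so glutathione will give the firmer rate. An unlabelled glycine rescue would cheaply link the two findings.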